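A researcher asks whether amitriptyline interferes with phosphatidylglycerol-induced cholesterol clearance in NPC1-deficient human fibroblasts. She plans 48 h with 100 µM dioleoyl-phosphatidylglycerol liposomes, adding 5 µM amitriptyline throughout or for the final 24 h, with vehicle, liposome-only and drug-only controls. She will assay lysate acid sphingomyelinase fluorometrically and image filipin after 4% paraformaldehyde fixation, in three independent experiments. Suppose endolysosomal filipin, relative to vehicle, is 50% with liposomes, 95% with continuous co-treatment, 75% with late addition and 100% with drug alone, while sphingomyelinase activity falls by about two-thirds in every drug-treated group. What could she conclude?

I'll start with the size of the effect. Liposomes remove 50 points of filipin signal, but only 5 with continuous amitriptyline and 25 with late addition. Does anything else differ between those groups?

Amitriptyline can itself promote lysosomal cholesterol storage, so I wonder whether independent accumulation simply offsets clearance. The drug-only value of 100% argues against that. These cells are already heavily loaded, and a ceiling could hide some effect, but it would have to conceal about 45 points. That seems unlikely with unsaturated images, particularly as the NPC1-dependent export that such drugs disrupt is already defective.

Next, a cationic amphiphile will bind anionic liposomes, so co-treated cells might receive different particles or less free drug. At one drug molecule per twenty lipids, though, it could neutralize only about 5% of their charge in the medium, hardly enough to abolish delivery. The equal fall in sphingomyelinase also shows that the drug still reaches its target. Inside lysosomes it becomes far more concentrated, so it could disturb other functions that depend on anionic lipids. That limits the mechanistic claim without undermining the interference.

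Finally, does the lysate reflect the cell, given that lysis dilutes the drug? It should, because amitriptyline displaces acid sphingomyelinase from lysosomal membranes and promotes its degradation, a loss that survives dilution.

I would conclude that amitriptyline almost abolishes phosphatidylglycerol-induced clearance when present throughout, and roughly halves it when added for the last day. The late result fits clearance being halted partway, although distinguishing that from reversal needs a 24-hour liposome-only measurement. The findings are consistent with a requirement for acid sphingomyelinase, but establishing that would take a knockdown or enzyme rescue.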